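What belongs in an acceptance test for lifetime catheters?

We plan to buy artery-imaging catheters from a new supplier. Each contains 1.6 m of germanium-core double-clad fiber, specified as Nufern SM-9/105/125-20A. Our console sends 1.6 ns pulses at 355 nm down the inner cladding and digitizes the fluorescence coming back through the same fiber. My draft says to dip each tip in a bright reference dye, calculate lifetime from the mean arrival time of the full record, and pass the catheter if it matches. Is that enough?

Best answer: A bright dye can hide an error that matters on dim tissue. This fiber emits its own background, which filters cannot remove where the spectra overlap. It arrives about 16 ns before the sample's light, so averaging the full record shortens the lifetime. Gate from the valley between the pulses through the complete decay, then subtract the instrument response's mean time, transit included, from the gated mean. Add saline and a dim standard, at working power in every channel. Accept catheters whose saline trace stays unsaturated and reaches baseline before the standard's pulse begins.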